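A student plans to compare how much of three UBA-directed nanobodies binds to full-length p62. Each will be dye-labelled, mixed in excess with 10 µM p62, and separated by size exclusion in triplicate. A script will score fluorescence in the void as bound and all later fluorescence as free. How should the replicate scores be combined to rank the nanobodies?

Before averaging, notice that the score uses a polymer's position as a stand-in for binding. This works only if the polymer survives being bound, which even a site remote from its subunit contacts cannot ensure. Here, any nanobody that breaks up p62 will leave the void along with its target and be scored as free. An excellent binder could rank last in all three replicates.

One UBA nanobody is known to behave this way: although PB1 is intact, p62 elutes near an oligomerization-defective PB1 mutant. The cause is unknown, so each candidate must be examined separately.

Run p62 K7A/D69A and each nanobody alone as markers. For each mixture, collect through the free-nanobody peak and locate full-length p62 on gels. Count as bound all fluorescence that travels with p62, wherever it elutes, and only then average the replicates.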